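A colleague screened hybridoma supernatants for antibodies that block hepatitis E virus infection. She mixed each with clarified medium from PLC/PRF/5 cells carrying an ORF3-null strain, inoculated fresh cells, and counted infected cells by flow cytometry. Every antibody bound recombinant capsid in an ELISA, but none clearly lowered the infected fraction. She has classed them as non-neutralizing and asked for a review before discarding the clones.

Keep the clones, because their antibodies may never have reached the capsid. Even without ORF3, PLC/PRF/5 cells release plentiful virus wrapped in membrane, which shields it however infection is counted. Strip this stock as you would wild type, using 1% sodium deoxycholate for 2 hours at 37°C, and recover the virus retained by a 50 kDa ultrafilter. Check that identically processed medium spares the cells, and titrate again. Repeat the screen once a known neutralizing antibody blocks the treated virus, with mock-treated virus alongside for comparison.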